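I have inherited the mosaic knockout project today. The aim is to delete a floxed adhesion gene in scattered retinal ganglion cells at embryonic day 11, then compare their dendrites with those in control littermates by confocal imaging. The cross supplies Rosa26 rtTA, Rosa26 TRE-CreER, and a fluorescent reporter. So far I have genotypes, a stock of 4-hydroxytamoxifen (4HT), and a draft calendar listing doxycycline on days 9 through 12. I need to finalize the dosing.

My deletion happens at E11, but the promoter needs attention much sooner. If it stays idle beyond about E5, it may no longer respond, probably because it has been epigenetically silenced. The draft could leave me with almost no CreER, and increasing 4HT would only use up litters. Having a floxed gene as the target does not change that.

I will move doxycycline to E3, counted from the plug. Could I simply leave it in the mating cages? That would risk deletion before the injection, and I care about when the gene is lost. I will stay within E2–E4.

My first guess is 1 mg/mL in the water through E12, with a single intraperitoneal 4HT injection at E11, varied in dose between dams. Some dams will get doxycycline alone. If their pups show labeling, I will lower the concentration or start at E4. Others will get doxycycline from conception plus 4HT, to show that the cross works.

The window rests on limited reporter evidence, and floxed alleles differ in sensitivity, so I must confirm deletion in the fluorescent cells separately.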